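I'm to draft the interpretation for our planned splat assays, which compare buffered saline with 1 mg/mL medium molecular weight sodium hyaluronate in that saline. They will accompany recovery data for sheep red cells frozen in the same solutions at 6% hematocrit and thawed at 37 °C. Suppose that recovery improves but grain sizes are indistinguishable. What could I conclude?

I would be joining two results from samples of different composition. A substance's activity can depend on what surrounds it, so its failure in one sample needn't carry over to the other.

Only the recovery samples contain cells, and with this polymer that matters. It can limit grain growth among sheep red cells at about 8% hematocrit despite doing nothing detectable alone. Why is uncertain, as is the effect at 6%, but writing "protection is unrelated to recrystallization" could discard a real contribution.

All I could write is that the additive alone showed no detectable inhibition, and that activity with cells remains untested. To say more, I'll run washed cells with and without hyaluronate, both at 6%, beside the cell-free pair in three independent replicates. Smaller grains only in the combination would keep the mechanism open, without proving that it improves recovery. I'll argue against it only if the combination is inactive too.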